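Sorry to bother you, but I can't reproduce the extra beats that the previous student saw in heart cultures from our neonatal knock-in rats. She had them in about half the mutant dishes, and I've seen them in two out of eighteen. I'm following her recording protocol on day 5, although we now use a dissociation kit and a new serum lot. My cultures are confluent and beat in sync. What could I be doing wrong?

You may be doing nothing wrong. My best bet is that the kit or serum has changed the cultures. Confluent, well-coupled sheets can hide extra beats, because neighbouring cells drain the current from a misfiring cell, and fast beating leaves little time for one to appear.

I would check these in order:

1. Compare your density and beating rate with her original recordings. Kits often improve viability, so the same seeding count can give a denser sheet. Try your usual density alongside a half and a quarter of it.
2. Check the cell mixture with troponin T and vimentin staining. Her method may have left more fibroblasts, which can encourage ectopic beats, so match her digestion and preplating.
3. Test her serum lot, or another if it is gone, because lots affect growth and excitability.

First, score a few of her recordings blind to confirm that you count the same events. Then split one preparation across densities and sera, with wild-type littermates alongside and the bath measured at 37°C. If neither matters, compare the dissociation methods next.

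If the cultures stay quiet, try 100 nM isoprenaline, or ten seconds of rapid pacing followed by a pause, in both genotypes. Count extra beats per minute across at least three litters, since that is more informative than scoring dishes as positive or negative.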